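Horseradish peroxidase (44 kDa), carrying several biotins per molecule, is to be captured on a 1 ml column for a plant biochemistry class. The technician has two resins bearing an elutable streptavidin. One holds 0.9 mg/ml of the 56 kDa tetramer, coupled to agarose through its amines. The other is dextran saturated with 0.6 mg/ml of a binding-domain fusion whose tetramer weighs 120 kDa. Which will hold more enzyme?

**1. Are the two ligand loadings as close as they look?**

They are not, because milligrams flatter the heavier fusion. Divide mg/ml by the assembled mass in kDa and multiply by 1,000. The agarose carries about 16 nmol/ml, whereas the dextran carries only 5, even though it is full.

**2. Does the fusion's better orientation close the gap?**

It closes only part of it. Rank the resins by density multiplied by enzymes bound per tetramer. With two usable sites, starting efficiencies of 0.5 for random coupling and 0.75 for oriented anchoring give 1.0 and 1.5 enzymes per tetramer. The agarose should therefore bind 16 nmol/ml and the dextran 7.5. Multiplying by 44 ÷ 1,000 gives about 0.70 and 0.33 mg/ml. The technician should choose agarose and load to 80%, about 0.56 mg.

**3. How can the prediction be tested?**

Apply excess enzyme for 30 minutes, then subtract what appears in the flow-through and washes from what went in. Assay the eluate as well. This matters because the assumed efficiencies have slender support, and a lightly biotinylated enzyme may be held poorly by the fusion resin.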